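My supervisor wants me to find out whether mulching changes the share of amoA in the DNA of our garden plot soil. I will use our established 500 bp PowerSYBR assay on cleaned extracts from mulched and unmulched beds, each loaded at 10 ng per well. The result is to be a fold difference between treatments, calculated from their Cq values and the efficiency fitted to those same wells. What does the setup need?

I should run the usual mix and compare the treatments directly. Long-amplicon PowerSYBR counts become inflated when DNA-rich extracts are read against DNA-poor standards, which amplify less efficiently. My comparison involves only soil wells, all holding 10 ng, and my efficiency comes from those wells too. No DNA-poor well enters the calculation, so there is nothing for carrier to fix. With E as the fractional efficiency, I will report mulched relative to unmulched as (1 + E)^(mean unmulched Cq − mean mulched Cq).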